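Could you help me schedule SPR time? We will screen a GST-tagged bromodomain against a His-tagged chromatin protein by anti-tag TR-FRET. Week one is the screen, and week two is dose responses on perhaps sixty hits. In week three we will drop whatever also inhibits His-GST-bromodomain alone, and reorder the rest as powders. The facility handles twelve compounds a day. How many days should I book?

Your booking depends on the week-three cut, and that cut uses a control with the target still in it. A control can only convict a compound of interference if the desired activity has no way to affect it. With the binding pocket present, you can't assume that.

Real ligands can suppress the signal from a dual-tagged GTPase, perhaps by changing the association of molecules paired through GST. Whether your bromodomain behaves likewise needs checking. If it does, you would book too little time and spend it on a list stripped of binders.

Inhibition without the partner is insufficient grounds for dropping a hit, so add a tag-only control to week three. Adjust His-GST-bromodomain to the primary assay's signal, and run plain His-GST at the same concentration with the same antibodies and buffer. Collect full curves, and remove compounds that inhibit His-GST at about their primary potency. Those that inhibit the bromodomain construct but spare His-GST belong in the SPR queue, alongside those flat in both.

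Reserve five days for now, enough for all sixty. Release days only once the His-GST curves are in, and prepare bromodomain without GST for the binding measurements.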